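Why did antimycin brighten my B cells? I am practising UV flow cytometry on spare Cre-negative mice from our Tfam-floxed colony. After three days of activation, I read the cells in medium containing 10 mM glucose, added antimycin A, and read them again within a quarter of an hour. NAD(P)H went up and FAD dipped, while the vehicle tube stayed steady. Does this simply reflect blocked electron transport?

Signals like these arise when metabolism keeps making NADH after the respiratory chain stops oxidizing it. NADH fluoresces, so that channel brightens, while flavins lose fluorescence as they become reduced. Your reading is right.

The colony name might give a reader pause. B cells that activate with a lasting defect in mitochondrial DNA replication can remain near resting NAD(P)H and have an elevated FAD/(NAD(P)H+FAD) ratio even though respiration is poor. Sorting that out takes resting cells, controlled glucose and the NAD(P)H response to oligomycin. However, your mice lack Cre, so Tfam is intact, and the only block is the one you just added.

Take the median of each channel in the same live-cell gate before and after treatment. Compute the ratio above, and show its fall alongside both raw signals and the vehicle readings. Hold the temperature steady between reads.

If you later use Cre-positive animals, test the direction for yourself, as findings on chronic defects are mixed across laboratories.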